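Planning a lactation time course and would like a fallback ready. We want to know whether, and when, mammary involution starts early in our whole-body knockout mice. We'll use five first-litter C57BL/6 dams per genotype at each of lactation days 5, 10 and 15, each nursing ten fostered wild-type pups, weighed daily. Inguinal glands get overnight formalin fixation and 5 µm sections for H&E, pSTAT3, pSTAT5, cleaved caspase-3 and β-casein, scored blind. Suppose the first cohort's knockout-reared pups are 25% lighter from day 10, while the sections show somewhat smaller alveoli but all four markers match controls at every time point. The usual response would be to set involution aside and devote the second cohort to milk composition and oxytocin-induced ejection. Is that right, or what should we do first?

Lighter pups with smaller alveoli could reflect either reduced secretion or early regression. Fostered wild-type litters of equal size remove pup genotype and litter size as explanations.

The deficit therefore lies with the dam, but the proposed conclusion is broader than the sample. Normal inguinal markers exclude involution in the animal only if gland positions are interchangeable. A whole-body knockout gives every gland the same genotype, and ten pups should keep the teats in use, yet neither ensures the same response. The pairs arise under different developmental signals and can regress independently.

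Whether a mutation would actually affect them unequally is beyond deduction from this design. Limited experimental evidence indicates that it can. Thoracic #3 glands may shrink, gain pSTAT3 and cleaved caspase-3, and lose pSTAT5 and β-casein, while inguinal #4 glands in the same animal retain normal staining. How often this happens is unknown, but it is enough to reverse the conclusion.

The first step should be to examine #3 with the full panel at all three time points, which means fixing it alongside #4 from every dam now. Each position should be compared with its counterpart in controls, with the dam as the replicate. A wild-type gland taken 48 hours after forced weaning will confirm that the stains can detect involution. Milk composition and ejection should take over the second cohort only if the thoracic glands are negative too.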